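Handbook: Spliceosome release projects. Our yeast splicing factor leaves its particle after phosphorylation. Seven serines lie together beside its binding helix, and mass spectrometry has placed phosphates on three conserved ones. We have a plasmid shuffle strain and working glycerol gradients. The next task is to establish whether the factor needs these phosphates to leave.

1. **Order the three-site alanine mutant together with the seven-site mutant.** Replacing all seven may weaken binding so that the factor leaves unphosphorylated, erasing a defect the triple would reveal. Test both whatever either shows.
2. **Include overlapping pairs from the triple, and the triple plus one neighbour.** The most informative number of changes is unknown.
3. **Change the other four serines on their own.** This probes their role in binding.
4. **Make the triple with glutamates.** Restored release supports a role for charge, though a failed mimic settles little.
5. **Score growth, gradients and splicing against wild type and the deletion, if viable.** Pursue whichever allele stays bound most, since a release block should cause both retention and stalled splicing.
6. **Run kinase assays on the triple and full mutants.** Better growth despite less phosphorylation points to bypass.
7. **Compare their extraction with increasing salt.** Loosened binding is an inference from limited evidence, so check it here. Never call phosphorylation dispensable just because the seven-site strain looks normal.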